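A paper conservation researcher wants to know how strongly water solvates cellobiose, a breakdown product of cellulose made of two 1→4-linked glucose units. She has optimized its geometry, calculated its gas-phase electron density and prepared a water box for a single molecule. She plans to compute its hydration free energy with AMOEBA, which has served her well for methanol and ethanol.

1. What would most people try first?

They would reuse the alcohol recipe, scaling hydroxyl oxygen quadrupoles to 0.6–0.7.

2. Why does that fall short?

Every hydroxyl then bonds more weakly to water, losing roughly 1 kcal/mol. Glucose ends up 4–6 kcal/mol less negative than its usual, admittedly uncertain, reference, and cellobiose has more hydroxyls.

3. What should she do, and at what price?

She should use full gas-phase oxygen quadrupoles, dividing every component by any factor already applied. This suits dilute solutions, but diffusion becomes less accurate at high sugar concentrations.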